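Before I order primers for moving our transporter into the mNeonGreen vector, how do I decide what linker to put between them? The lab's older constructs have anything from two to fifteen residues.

I'd use a flexible linker of about ten residues, mostly glycine and serine. That usually lets both proteins fold independently, and the exact length is rarely critical. If one of the lab's constructs has given a functional fusion with a similar transporter, reuse its linker.

The main guide is the tail you're attaching it to, which you can inspect in AlphaFold. A long, disordered tail already acts as a linker, so two to five residues will often do. If the terminus sits against the membrane or a folded domain, use about fifteen.

Which end you tag usually matters more. Choose a cytosolic terminus without targeting information. For example, a C-terminal tag will block a terminal PDZ-binding motif however long the linker is, and an N-terminal tag can disrupt a signal peptide.

For the primers, count any residues contributed by the vector or cloning sites, and vary the glycine and serine codons to avoid repeats. Assemble the construct in software first to check the frame, that the upstream partner has lost its stop codon, and that the downstream one has one.

Once it's made, compare localisation and transport activity with the untagged protein. If either is off at modest expression, try the other terminus before fine-tuning the linker.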